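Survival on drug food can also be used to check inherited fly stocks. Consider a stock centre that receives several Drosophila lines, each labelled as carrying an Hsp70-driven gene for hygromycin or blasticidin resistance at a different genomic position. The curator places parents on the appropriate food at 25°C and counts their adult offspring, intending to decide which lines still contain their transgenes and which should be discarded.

A quick reading of empty vials could condemn perfectly good stocks. Basal Hsp70 activity can be insufficient for hygromycin resistance, and for blasticidin resistance at some sites. Before discarding anything, rear each line and non-carrier controls on graded doses, including vehicle. Give one set 30 minutes at 37°C on days 1, 3, 5 and 7, leaving another unheated. Express survival relative to vehicle within each set. Rescue by heat at a dose lethal to heated controls indicates a marker that needs induction. Few sites have been examined, so verify doubtful stocks by PCR.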